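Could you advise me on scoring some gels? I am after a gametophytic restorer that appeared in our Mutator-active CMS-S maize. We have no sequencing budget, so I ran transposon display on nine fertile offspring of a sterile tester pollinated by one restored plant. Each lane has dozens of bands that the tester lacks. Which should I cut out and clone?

Keep every band present in at least seven of the nine lanes. Only restored pollen functions, and mutations at many loci restore it, so your cross selects for new restorers. A fertile plant can truly lack yours, however good the gel. If 5% do, demanding all nine lanes loses the right band over a third of the time. That rate is a guess, so revise it as you genotype. Confirm absences by PCR, then cross those plants to known carriers. If your restorer is homozygous seed-lethal, normal kernels indicate a different restorer, and the band remains a candidate.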